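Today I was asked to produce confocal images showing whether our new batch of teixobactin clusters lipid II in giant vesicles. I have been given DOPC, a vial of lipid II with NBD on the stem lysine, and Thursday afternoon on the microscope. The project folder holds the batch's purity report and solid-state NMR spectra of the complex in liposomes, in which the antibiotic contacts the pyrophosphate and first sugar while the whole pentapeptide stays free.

I would normally use the lysine-labelled probe, whose weakness is that it can conceal clustering by ligands that engage the stem. Does that apply here? A micelle model or one mobile side chain would leave me unsure, and I would want a tail label and a dye-free check. But these spectra come from membranes, and the entire pentapeptide is uninvolved. The dye sits on a part teixobactin leaves alone, so the vial I have will do. I will electroform vesicles with about 0.4 mol% probe, excite at 488 nm, and compare treated with untreated samples.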